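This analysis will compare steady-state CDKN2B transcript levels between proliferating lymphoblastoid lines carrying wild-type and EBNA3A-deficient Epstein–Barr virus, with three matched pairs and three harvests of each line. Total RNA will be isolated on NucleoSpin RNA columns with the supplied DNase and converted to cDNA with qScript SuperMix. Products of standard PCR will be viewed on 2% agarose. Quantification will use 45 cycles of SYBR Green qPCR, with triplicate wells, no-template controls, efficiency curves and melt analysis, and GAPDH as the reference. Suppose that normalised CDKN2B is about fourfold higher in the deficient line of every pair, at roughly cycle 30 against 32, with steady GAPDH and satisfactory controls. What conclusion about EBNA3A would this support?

A two-cycle shift with steady GAPDH corresponds to about fourfold more template, provided amplification efficiency is close to 100%, which the efficiency curves check. Cycles 30 and 32 indicate a scarce transcript but are normally quantifiable, and running on to 45 cycles does not alter those threshold crossings.

At this abundance, residual genomic DNA deserves consideration. No-template controls cannot detect it, and melt analysis would not distinguish it if the primers lie within one exon. However, the RNA is DNase-treated, and similar carryover in both genotypes would add to both signals and shrink the ratio. To create the difference, DNA would have to supply about three quarters of the signal in the deficient samples, and do so preferentially in that genotype across three pairs and repeated harvests. That is implausible with identical processing. A control without reverse transcriptase would cheaply confirm this, particularly for the weaker wild-type signal, but carryover is not a credible explanation of the pattern.

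A second consideration is that EBNA3A-deficient lines often grow more slowly and undergo selection during establishment, so CDKN2B could respond to an altered cell state. Agreement across three matched pairs makes an individual line's peculiarity unlikely, and comparing proliferating cultures argues against wholesale arrest. An indirect route remains possible, but it would still be a consequence of lacking EBNA3A, so it affects the mechanism more than the finding.

The result would support the conclusion that EBNA3A contributes, directly or indirectly, to keeping CDKN2B expression low in lymphoblastoid cells, with steady-state transcript levels about fourfold higher in its absence. This is consistent with repression of the gene encoding p15. It would not by itself show action at the promoter, distinguish reduced transcription from faster RNA decay, or establish a change in p15 protein or an effect of p15 on growth.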